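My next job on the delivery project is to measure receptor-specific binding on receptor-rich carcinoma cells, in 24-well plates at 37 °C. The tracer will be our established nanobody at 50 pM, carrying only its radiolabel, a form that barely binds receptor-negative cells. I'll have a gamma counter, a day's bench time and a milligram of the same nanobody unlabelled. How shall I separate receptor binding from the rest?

Competition is the natural choice, though it means crediting the receptor with everything that one blocker removes. That overcounts wherever a second, substantial source of signal also yields to the blocker.

I know this can happen once penetratin is attached to a nanobody. The conjugate sticks appreciably to nominally receptor-negative cells, and excess free nanobody can prevent part of that sticking. Those cells then have to be run with and without blocker, and their drop discounted.

But that extra binding comes with the peptide, and my tracer has none. Without it, the nanobody barely binds cells lacking its receptor, leaving next to nothing there to displace.

Ordinary competition will do. I'll run triplicates with and without 1 µM unlabelled nanobody, wash and count them alike, and report total minus blocked as specific binding, expressed as a percentage of added activity.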